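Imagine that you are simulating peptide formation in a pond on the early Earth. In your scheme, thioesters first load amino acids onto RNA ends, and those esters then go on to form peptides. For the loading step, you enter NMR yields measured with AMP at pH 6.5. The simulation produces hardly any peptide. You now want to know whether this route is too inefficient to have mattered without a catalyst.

You can't tell yet, because every peptide in that simulation depends on a loading figure that is probably too low. Count the charges with me. AMP's phosphate can hold two. The phosphodiester on RNA's final residue holds one. That extra charge seems to push up the diol's pKa. We infer that explanation from reactivity trends, but the practical point is that AMP reacts poorly, while diesters and plain nucleosides react similarly.

So go back to the bench with adenosine. Won't its primary alcohol steal the amino acid? In this chemistry, it hardly does. Take 20 mM adenosine, 200 mM free-amine thioester and 0.5–1 M MES at pH 6.5, and watch for a day or longer at room temperature. Divide the H1′ signal from all diol esters by the whole H1′ signal. A simple alanine donor should load about a fifth to a quarter.

Laboratories don't all agree here, so test your figure against an RNA duplex. Then refit the loading step, allow for your pond's concentrations, and ask again whether you need a catalyst.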